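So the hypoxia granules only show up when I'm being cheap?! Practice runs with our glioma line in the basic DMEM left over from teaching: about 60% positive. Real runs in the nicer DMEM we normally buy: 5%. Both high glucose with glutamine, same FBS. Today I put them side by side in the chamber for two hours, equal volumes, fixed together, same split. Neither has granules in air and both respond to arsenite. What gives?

My bet is sodium pyruvate in the nicer DMEM. High-glucose DMEM comes with or without it, usually at 1 mM, and it can prevent hypoxic granules in glioma cells. Its antioxidant activity may be why, though that's unproven. A good arsenite response doesn't tell you whether a medium allows a hypoxic one.

Compare the two formulations, then test these in one chamber run alongside both unmodified media and air controls:

1. Add 1 mM pyruvate to the teaching DMEM. If the granules disappear, that's your answer, and you can buy your usual medium pyruvate-free. Grow the cells as normal, then rinse and switch to it, with the same FBS, about an hour before hypoxia. Do the same for the air controls.
2. Add 2 to 4 mM fresh glutamine to another aliquot. Glutamine decays in storage, so an old bottle may be partly starving the cells. If this suppresses granules, use glutamine-free medium and add a defined, lower amount.
3. Match the HEPES and bicarbonate if they differ, since a pH shift can promote granules. Check the medium's colour as soon as the chamber opens.

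If none of these explains it, try a fresh bottle of the teaching formulation to separate recipe from age. Save the old stuff and note its lot number in the meantime. Whichever ingredient matters, keep it as a plus/minus condition in the real runs, because it tells you something about why these granules form.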